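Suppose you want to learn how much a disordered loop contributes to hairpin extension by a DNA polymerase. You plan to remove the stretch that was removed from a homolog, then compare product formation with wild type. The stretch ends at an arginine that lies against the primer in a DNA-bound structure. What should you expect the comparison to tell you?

The usual reading assigns any loss to the loop, but this deletion changes two things, body and contact. One comparison cannot separate them, on any substrate, and binding can stay normal. Therefore, vary them separately. Restoring only the arginine isolates its contribution, while an interior deletion tests the body with the hinges intact. In a fish Pol θ, loop 2's boundary arginine accounts for the defect, so treat that as a risk here. Titrate all three deletions against wild type. If both new constructs are fully active, credit the boundary.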